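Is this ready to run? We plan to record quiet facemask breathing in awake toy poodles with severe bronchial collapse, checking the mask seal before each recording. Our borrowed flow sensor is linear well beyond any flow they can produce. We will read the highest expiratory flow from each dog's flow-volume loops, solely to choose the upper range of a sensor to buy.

Clipped peaks would be most people's concern, but your borrowed sensor has ample range.

You will be viewing an uneven process against the amount it has moved, which makes slow phases look brief. That matters when the answer lies in how long those phases last. In awake dogs with severe collapse, a fast exhalation can be followed by a long, feeble tail that hardly shows on an unscooped loop. Assessing that pattern takes flow-time and volume-time plots.

Your poodles may well have the tail, but you want only the highest flow. Changing the horizontal axis moves the peak sideways without changing its height, and a trickle later in the breath cannot exceed it. Go ahead with the loops as planned. Read each dog's maximum, take the largest across dogs, and buy a sensor whose range covers it with the usual headroom.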